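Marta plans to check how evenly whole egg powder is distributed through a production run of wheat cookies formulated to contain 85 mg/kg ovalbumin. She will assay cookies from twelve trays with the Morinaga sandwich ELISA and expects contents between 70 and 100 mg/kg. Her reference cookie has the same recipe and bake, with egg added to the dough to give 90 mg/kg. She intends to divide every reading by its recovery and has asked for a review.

A hasty review would wrongly send this plan back for a set of trace references, costing Marta extra baking without improving her answer.

The worry behind that request belongs to a different concentration range. With this kit and this kind of cookie, recovery is about four fifths at roughly 60–110 mg/kg and falls to little over a third at a few mg/kg. Someone who corrects a trace sample with a concentrated reference therefore reports about half its true content.

Marta's cookies should contain 70–100 mg/kg, and her reference contains 90 mg/kg. Samples and reference are close in concentration, and they share their recipe and processing. Whatever causes the decline at trace levels, her reference represents the recovery in the cookies she is measuring, so one factor is right.

The plan should go ahead as written. She should extract the reference alongside the samples, calculate recovery as its reading divided by 90 mg/kg, divide each sample reading by that fraction, and compare the twelve trays using the corrected values.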